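Expanding pig airway cells is meant to supply material that will later form a working epithelium. I read that after long expansion in ambient oxygen they keep their shape and markers, but nearly always fall apart during differentiation. The mechanism hasn't been identified.

Stored algae offer a better understood case. Their dark-adapted fluorescence ratio can look respectable when electron transport is undetectable, since it describes only the potential of whatever machinery still fluoresces. In each case, an undemanding test gets credit for a demanding one.

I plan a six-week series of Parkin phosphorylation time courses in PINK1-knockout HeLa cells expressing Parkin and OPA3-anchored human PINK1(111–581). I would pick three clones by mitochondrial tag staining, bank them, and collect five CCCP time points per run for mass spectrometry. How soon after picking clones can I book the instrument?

Staining would be my equivalent of the airway markers and the algal ratio: evidence that the equipment is there. Booking on that basis could buy six weeks of flat lines.

With this anchor, plenty of PINK1 can coexist with undetectable phospho-Parkin and phospho-ubiquitin, even under CCCP. The likely explanation is that it bypasses the TOM import complex. Delivery through TOM and an intact helix from Ile111 predict activity better than abundance, and my design has only the helix. Still, the literature is mixed, with reports that such fusions recruit Parkin.

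So the booking waits for a blot. I'll make an HSP60-presequence version now, then test both beside wild type and inactive D384A, using vehicle or 10 µM CCCP for three hours. Only clones that produce phospho-Ser65 ubiquitin and Parkin will get instrument time.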